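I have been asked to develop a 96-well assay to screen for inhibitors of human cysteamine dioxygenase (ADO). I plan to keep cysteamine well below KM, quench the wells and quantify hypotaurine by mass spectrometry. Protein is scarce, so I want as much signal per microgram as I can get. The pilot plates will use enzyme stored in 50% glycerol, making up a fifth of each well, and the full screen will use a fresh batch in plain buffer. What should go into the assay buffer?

The pilot wells would contain 10% glycerol and the screening wells none, and I cannot assume those are equivalent. Mouse ADO oxidizes cysteamine about sevenfold faster in 55% glycerol at low substrate, and about 2.5-fold faster at saturation, despite the viscosity. My own hunch is that glycerol lodges near the iron and encourages cysteamine to bind through both sulfur and nitrogen. If the human enzyme responds similarly, plain buffer would cost me most of my signal. It is a different protein, though, so I need to measure its response first.

I will prepare reactions at 0%, 10% and 55% (v/v) final glycerol, starting from 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. Using the glycerol-free batch throughout gives me a true zero. Enzyme and cysteamine will stay at their intended screening concentrations.

At each level I will measure initial hypotaurine formation in triplicate. Each needs enzyme-free blanks to reveal background oxidation, and standards in the same percentage of glycerol so that I do not mistake a change in detector response for a change in rate.

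If the rate rises beyond the replicate scatter, I will take the best level and reduce the enzyme per well accordingly. Anything above 55% would need its own test. If there is no clear rise, I will not add glycerol as an activator. Sucrose, PEG-200 and bovine serum albumin all inhibit the mouse enzyme, so I will not reach for them as substitutes.

Either way, compound wells and controls must contain the same final glycerol across both enzyme batches. I will count the contribution from the stock, make up any difference in the buffer and record the total on each plate map.

My first plate will be the three-level glycerol comparison, and I will fix the screening buffer from that.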